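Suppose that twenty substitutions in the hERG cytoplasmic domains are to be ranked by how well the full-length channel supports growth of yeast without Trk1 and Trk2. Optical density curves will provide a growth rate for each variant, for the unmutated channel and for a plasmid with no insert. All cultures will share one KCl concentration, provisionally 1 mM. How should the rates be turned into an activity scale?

At potassium concentration K, the insert-free rate b(K) reflects background uptake. The unmutated rate w(K) includes whatever hERG adds. For a variant growing at v(K), a natural score is

S = [v(K) − b(K)] / [w(K) − b(K)].

Everything depends on the denominator. Below 2 mM, neither control grows, so at 1 mM, S is noise divided by noise. At 100 mM, both grow about equally and the denominator vanishes again. At 5 and 10 mM, hERG grows while background growth is slight or absent. Neither value is a proven optimum, the evidence covers one strain, and findings differ among laboratories.

Therefore, measure w and b in your own strain and medium. Pregrow with 100 mM KCl, wash thoroughly in pure water, and run replicates across 0 to 100 mM. Choose K to maximise the reproducible difference while b stays near zero.

That difference might still reflect uptake by other routes. A nonconducting mutant, matched for expression and surface delivery, must therefore fail to rescue at K.

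Compute S only where both conditions hold. If none qualifies, check expression and rank the variants by another assay.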